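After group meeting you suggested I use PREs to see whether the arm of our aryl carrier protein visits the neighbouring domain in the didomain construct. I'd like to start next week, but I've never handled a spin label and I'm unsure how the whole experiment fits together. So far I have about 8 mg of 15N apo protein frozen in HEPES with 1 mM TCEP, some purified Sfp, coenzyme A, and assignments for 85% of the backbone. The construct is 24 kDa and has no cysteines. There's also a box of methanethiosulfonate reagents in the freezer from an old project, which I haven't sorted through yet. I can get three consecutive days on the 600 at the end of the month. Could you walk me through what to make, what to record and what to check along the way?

With no cysteines, the arm's thiol will be your only labelling site, so make holo protein, attach MTSL and compare spectra before and after reduction.

1. Find MTSL in the box, replacing it if its history is doubtful. Use its acetylated diamagnetic analogue, ATSL, as the reference only if ascorbate causes trouble. It may work, but that small change can restrict the arm and split the most informative peaks, even when the mass shows one species.
2. After a small pilot, convert half your protein at 50 to 100 µM with 1 µM Sfp, fivefold CoA and 10 mM magnesium chloride for two hours at 25 °C. Confirm a 340 Da gain.
3. Purify away Sfp by affinity or ion exchange, then desalt into reductant-free buffer near pH 7. Leftover TCEP or CoA ruins labelling.
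4. Immediately add tenfold MTSL and leave overnight, cold and dark. Desalt thoroughly and confirm another 184 Da.
5. On day one, record an HSQC or TROSY at 100 µM (1.2 mg in 500 µL) with a 3 second recycle delay.
6. On day two, add five equivalents of pH-matched ascorbate to the same tube, wait until peaks stop growing and repeat identically. Overlay this or any ATSL reference with untagged holo to spot tag-induced changes. Reject a reference with newly doubled peaks, since splitting inflates your intensity ratios.
7. On day three, repeat both at half concentration. Weaker PREs indicate intermolecular contributions.

Plot oxidised over reduced intensities. Bleaching near the carrier's serine shows the label works, and a patch below about 0.7 on the neighbouring domain supports a visit. The tag is hydrophobic, so confirm that patch later by mutation or ligand competition.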